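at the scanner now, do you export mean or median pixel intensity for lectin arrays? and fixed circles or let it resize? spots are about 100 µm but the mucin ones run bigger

Export the median, and let the circles resize within limits. The median shrugs off dust and bright specks, and resizing stops the larger mucin spots from being clipped or spilling into their own background. Keep the mean in the export too, since a big gap between the two is a handy flag for uneven spots.

1. Before you leave the scanner, check that the brightest spots aren't saturated (65,535 on a 16-bit scanner). If they are, rescan at lower gain and keep both scans. Use 10 µm pixels or finer, and the same gain and laser power for slides you want to compare.

2. Start the circles at 100 µm and allow roughly 70 to 200% of that. Measure a few mucin spots and adjust the upper limit to just cover them without touching their neighbors.

3. Keep blank and very faint spots at the nominal size and grid position, because automatic fitting tends to shrink onto noise and inflate the signal. Make sure spots flagged as not found stay in the results, as these are your negatives.

4. Look over the alignment, especially around the mucins. If their halos reach the background region, move that region outward or use nearby buffer spots as background.

5. Subtract the local median background from each spot's median, then average the replicates. Export the diameters, flags and percent saturation as well, and inspect replicates with a CV above about 20% when they are well above background.

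If resizing is erratic, switch to fixed circles, with 100 µm for the ordinary spots and a larger measured size for the mucins. For doughnut-shaped spots, the mean may be more reproducible, but use one statistic throughout the dataset. Avoid total intensity, which favors the mucins simply for being bigger.

Save the original 16-bit TIFFs and the grid file. You can redo all the spot fitting at your desk, so only the scan has to be right now.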